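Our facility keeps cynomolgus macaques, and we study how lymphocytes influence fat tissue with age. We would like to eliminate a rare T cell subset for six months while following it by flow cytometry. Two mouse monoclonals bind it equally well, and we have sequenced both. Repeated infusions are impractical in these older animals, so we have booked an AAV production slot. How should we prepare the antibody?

Change only its constant regions for the first pilot. The usual urge is to graft frameworks or suppress immunity because vectored HIV antibodies so often provoke rejection. Their unusually heavy mutation makes them a pessimistic guide, and those remedies put binding and normal T cell behavior at risk.

Choose the clone nearer its own germline and retain its mouse variable domains. Use macaque constant regions matched to your species, with IgG1, half-life-extending LS substitutions and a heavy-chain tag. Include three miR-142 target sites in the 3′ untranslated region. Screen animals for AAV9 seronegativity and binding of all target allotypes, then spread 3 × 10^12 genome copies/kg of AAV9 over six intramuscular sites without immunosuppression.

Such a chimera can deplete cells for about nine months in rhesus macaques, although that rests on one NK-directed antibody in SIV-infected animals. Your species and target are extrapolations, so follow a few animals for the whole six months, using tag staining to detect coated survivors. Accept a brief, low anti-drug response. Escalate if it grows while serum antibody crashes and the subset reappears.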